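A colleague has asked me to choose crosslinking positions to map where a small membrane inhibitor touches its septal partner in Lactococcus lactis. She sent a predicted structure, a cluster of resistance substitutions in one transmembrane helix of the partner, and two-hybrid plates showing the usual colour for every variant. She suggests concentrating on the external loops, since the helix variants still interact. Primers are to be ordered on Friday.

Excluding that helix could discard the very interface we want. Whole proteins can give normal two-hybrid colour even when a substitution prevents septal recruitment. I will ask her to delay the order and score fluorescent inhibitor at separately labelled rings in native-locus mutants, checking fusion integrity and levels. If a stable inhibitor fragment localizes unaided, we will use it to compare binding to wild-type and variant partners, alongside the whole inhibitor. Empty rings and weaker fragment binding would put that helix first on my crosslinking list.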